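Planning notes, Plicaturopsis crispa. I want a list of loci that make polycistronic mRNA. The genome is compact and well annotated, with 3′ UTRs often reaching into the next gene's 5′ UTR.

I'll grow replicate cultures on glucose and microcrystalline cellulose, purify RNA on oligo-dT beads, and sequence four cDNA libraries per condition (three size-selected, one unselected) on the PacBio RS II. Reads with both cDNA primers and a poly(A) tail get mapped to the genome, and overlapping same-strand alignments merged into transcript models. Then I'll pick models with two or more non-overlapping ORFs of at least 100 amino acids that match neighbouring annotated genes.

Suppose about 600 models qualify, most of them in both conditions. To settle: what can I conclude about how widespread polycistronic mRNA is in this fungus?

I need evidence that two ORFs sit on one RNA molecule, so I should ask where separate molecules could become joined. Library chimeras from template switching, PCR or ligation are one route. Random joins would rarely pair immediate neighbours, and ligated cDNAs usually betray themselves through internal primers or poly(A). Shared UTR sequence could let neighbouring cDNAs prime on each other, so I would watch for that, but it is probably a minority contribution.

The merging step is much more serious. If gene A's 3′ UTR overlaps gene B's 5′ UTR on the same strand, a complete monocistronic read from A overlaps a complete monocistronic read from B. My pipeline fuses them into one model with two non-overlapping ORFs matching neighbouring genes, which is exactly what I am selecting for. Both reads pass the primer and poly(A) checks, and no molecule need ever have carried both ORFs.

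Could this explain hundreds of models? With roughly ten thousand or more genes and around half of adjacent pairs on the same strand, I have several thousand candidate pairs. Overlap in only a tenth or so would supply about 600, and I already know that overlap is common. Agreement between glucose and cellulose offers no reassurance, because the same gene arrangement produces the same false merger every time.

So I cannot conclude how widespread polycistronic mRNA is from these models. They mark runs of overlapping same-strand transcription, and many are likely to be ordinary transcripts joined computationally, although some may be real. I should return to the unmerged alignments and require individual full-length reads spanning both complete ORFs, free of internal primers and tails, in independent libraries. For each locus I would compare spanning with single-gene reads, allowing for size selection, then confirm a subset by northern blot or direct RNA sequencing. Only loci with that single-molecule support belong on my list.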